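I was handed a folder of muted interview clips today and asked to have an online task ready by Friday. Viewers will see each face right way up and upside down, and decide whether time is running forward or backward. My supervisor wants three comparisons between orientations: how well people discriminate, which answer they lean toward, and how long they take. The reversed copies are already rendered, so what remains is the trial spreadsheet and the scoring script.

Ordinarily I would shuffle every row, but that could manufacture two of my three effects. Among inverted faces, an upright one looks reassuringly normal and may attract a "forward" response. Constant flipping could also hold up the inverted trials disproportionately.

So I need two spreadsheets, one per orientation, with a rest screen between them. Half my viewers will get the inverted sheet first. Each sheet will contain the same interviews, half forward and half backward, in random order. I'll unlock the keys after playback and tag blinks, since they make direction easier to see.

For scoring, I'll take each viewer's hits H and false alarms F per orientation, treating forward as the signal. Applying the inverse normal z to those rates gives d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. I'll analyze log times, include block order, and test c against zero as well as between orientations.

I expect upright discrimination to stay better. The evidence for blocking is modest, though, so I'll inspect confidence intervals for small remaining bias and timing gaps.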